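A genome modeller naturally assumes that the rarest contacts between chromosomes are noise, and that removing them will improve a reconstruction of the nucleus. Collectively, however, they fix where chromosomes lie, and removing them distorts the positions. Individually weak evidence can be real, and a cutoff can strip out a whole category of it.

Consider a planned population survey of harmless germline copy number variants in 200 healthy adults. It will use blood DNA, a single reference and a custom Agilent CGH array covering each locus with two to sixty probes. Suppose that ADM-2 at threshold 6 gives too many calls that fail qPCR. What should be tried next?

Raising the threshold would again equate weak with false, at the expense of true cases that always score modestly. Because the score grows with the square root of probe count, short variants would go the way of the rare contacts, and their population frequencies would be underestimated. The modeller can lower the cutoff, but this survey also needs a way to remove artifacts.

Threshold 8 does that poorly: a shallow drift over fifty probes can pass while half the true calls disappear. Probe amplitude discriminates better, since such drifts seldom approach the single-copy log2 ratios of +0.58 and −1. Stay at 6, keeping intervals with at least two probes and an absolute mean above 0.3. Demand that a third of their probes, and two in any three-probe call, reach +0.5 or −0.8. Then review every profile visually, and count how many confirmed and refuted calls remain.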